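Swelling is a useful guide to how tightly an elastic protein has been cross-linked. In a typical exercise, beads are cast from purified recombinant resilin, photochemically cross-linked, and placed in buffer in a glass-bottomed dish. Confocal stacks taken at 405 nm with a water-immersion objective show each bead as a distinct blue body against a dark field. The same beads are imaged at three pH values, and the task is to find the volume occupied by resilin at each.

Threshold the blue autofluorescence and multiply each bead's voxel count by the voxel volume. This direct approach fails in thick insect energy stores, where chitinous cuticle also fluoresces blue and resilin must be picked out with Acridine Orange. Beads cast from purified protein contain no cuticle, however, so their blue outline is the resilin boundary and staining is unnecessary. Because brightness varies with pH and swelling, place each threshold halfway between the bead's interior and the background. Vary it slightly to estimate uncertainty, then express swelling as a ratio of volumes.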